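Watch a snail neuron ignore a dose of nitric oxide, and you might decide that the messenger hardly matters. But take that neuron out of its ganglion and it responds. The surrounding tissue makes nitric oxide, probably enough to leave no room for more, and inhibiting production restores the response. Any experiment that adds a signal depends on how much was there already.

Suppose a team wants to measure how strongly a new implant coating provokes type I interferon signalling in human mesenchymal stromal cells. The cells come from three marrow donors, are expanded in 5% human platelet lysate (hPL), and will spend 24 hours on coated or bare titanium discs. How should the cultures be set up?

Both groups would be bathed in material made from other cells. When an environment already pushes a pathway, the comparison captures only whatever response remains. Here the lysate takes the place of the neighbouring tissue, and cells on bare metal may be partly activated. An inflammatory coating could then pass as inert.

The specific ground for suspicion is that hPL can activate type I interferon signalling in glioblastoma cells, including the regulator IRF3, interferon-β and the response gene MxA. Signalling remains at 2.5%, so dilution is no assurance. That evidence is narrow, and stromal cells need their own test.

The team should move some cells from each donor into 10% fetal bovine serum, trying two or three passages first. They should then compare interferon-β and MxA in unstimulated cultures from both media, on one scale, and confirm that added interferon works. If hPL raises the baseline, the discs should be tested in serum.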